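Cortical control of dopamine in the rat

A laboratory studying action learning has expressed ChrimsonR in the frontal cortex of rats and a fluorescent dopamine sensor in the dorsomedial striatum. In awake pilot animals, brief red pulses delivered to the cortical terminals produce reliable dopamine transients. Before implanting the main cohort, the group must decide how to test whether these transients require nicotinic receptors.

Implant optofluid cannulas, which stimulate, record and deliver drug at one site. Record a baseline, infuse mecamylamine (2 µg/µL, 0.06 µL/min, 10 minutes), and record again. Compare the percentage of the peak remaining with saline sessions in the same rats.

Intraperitoneal dosing risks a false negative. In mice, even 10 mg/kg can spare optogenetically evoked dopamine while strongly reducing sensory responses, whereas infusion removes somewhat over half. These settings come from limited mouse work, so pilot them in rats, and check specificity by testing whether evoked acetylcholine survives.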